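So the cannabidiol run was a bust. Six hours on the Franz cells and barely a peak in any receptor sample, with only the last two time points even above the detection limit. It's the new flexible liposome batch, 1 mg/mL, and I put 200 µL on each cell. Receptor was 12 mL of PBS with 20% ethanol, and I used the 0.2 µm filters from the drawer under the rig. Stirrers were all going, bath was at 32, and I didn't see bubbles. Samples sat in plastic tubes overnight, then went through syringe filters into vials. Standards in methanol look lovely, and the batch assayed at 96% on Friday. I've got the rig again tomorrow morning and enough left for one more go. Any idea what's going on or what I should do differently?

My best bet is that the cannabidiol stuck to your membrane, tubes or syringe filters, which methanol standards wouldn't reveal. There are three causes to consider, likeliest first:

1. Cannabidiol adsorbs readily from watery solutions, especially onto nylon. Sample straight into glass vials containing an equal volume of methanol, skip filtering, and inject the same day against matched standards. Check the membrane packet, and if it's nylon or unlabelled, use regenerated cellulose.
2. The receptor may be too weak a sink. Try 40 to 50% ethanol, checking that the salts stay dissolved. That much can disrupt liposomes, so about 2% hydroxypropyl-beta-cyclodextrin in PBS is a gentler option if you have it.
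3. The liposomes may be holding on to the drug. Complete release would give only about 17 µg/mL, so 1% gives 0.17 µg/mL before dilution. If you can't quantify that, increase the injection volume and detect at around 210 to 220 nm.

You can separate these today without using any liposomes. Spike your current receptor to 1 µg/mL in glass and inject some immediately. Syringe filter a second portion, soak a membrane in a third, and leave a fourth in a plastic tube as long as you can. Any step losing more than about 10% needs changing. If even the first is low, suspect solubility. Also rinse one of the emptied sample tubes with a little methanol, since a substantial peak points to adsorption.

Tomorrow, soak the membranes in the new receptor for 30 minutes, keep the same dose and temperature, and cover the donors and sampling arms. Include one cell with the same dose of cannabidiol in solution, and sample at 1, 2, 4, 6 and, if possible, 24 hours. If only the solution gets across, the slow release may be real, but vesicles sticking to the membrane could look the same. To check, run some of the liposome cells on a second membrane material if you have one.

Before washing up, extract each donor residue and membrane separately in methanol. Even if the receptors are blank again, you'll know where the drug went.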